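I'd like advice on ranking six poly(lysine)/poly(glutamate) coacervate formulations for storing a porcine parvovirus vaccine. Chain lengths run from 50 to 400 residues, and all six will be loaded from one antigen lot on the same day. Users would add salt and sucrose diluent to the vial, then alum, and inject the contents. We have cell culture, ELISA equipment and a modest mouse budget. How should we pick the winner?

Batch variation won't distort the ranking, given your single lot. The difficulty is that each stabilizer stays in the dose after its work is done. A tight grip may be useful in storage and harmful in use, so a screen for survival alone can reward the wrong candidate.

The cheap screen here would be infectivity. Yet chains could leave the receptor-binding sites usable while obscuring epitopes or displacing antigen from alum. Those mechanisms are conjectural, but you could select a vial that titrates beautifully and immunizes poorly.

With the 400-residue pair, expect less IgG than free virus gives, even with no heating and complete infectious recovery. Assume that leftover polymer is more likely to hinder than to help. Shorter chains may let go more readily, but that remedy is untested.

Shortlist by antibody binding in solution at equal capsid concentration, and by adsorption to alum. Then spend your mice on the unheated finalists and a free-virus group, at equal antigen and alum doses. Set an acceptable ratio of geometric mean IgG titers beforehand, and advance a formulation to storage trials only if its lower confidence limit exceeds that value.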